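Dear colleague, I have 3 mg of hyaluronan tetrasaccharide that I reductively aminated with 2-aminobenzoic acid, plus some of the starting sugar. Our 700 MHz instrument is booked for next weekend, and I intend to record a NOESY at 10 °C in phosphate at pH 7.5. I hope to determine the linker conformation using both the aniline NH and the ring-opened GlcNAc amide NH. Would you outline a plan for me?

Plan on working nearer pH 9.4. Although 7.5 agrees with generic exchange rates, the aniline NH probably still undergoes rapid acid-catalyzed exchange there, and the amide should give restraints even above 9.

Before the weekend, make up the labeled sugar in 95% H2O/5% D2O and collect a 1D series at 10 °C from pH 6 to about 10. Use steps of roughly 0.2 once you pass 8.5. Phosphate buffers poorly up there, so recheck the pH after each spectrum. The 9.4 figure is a lone precedent, and your buffer and temperature may move it. Select the pH that gives the best signal for whichever linker NH is weaker.

During your booking, record the NOESY and three-bond couplings under those conditions. Obtain proton and carbon assignments both there and at pH 6. If they essentially coincide, you can reasonably extend the structure to neutral solution. If they do not, describe it as the alkaline form.

Afterward, compare shifts with your starting sugar, keeping that sample near pH 6 because base can damage it. Unperturbed residues can retain their known conformations, but fit the opened ring as an ensemble from its own restraints.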